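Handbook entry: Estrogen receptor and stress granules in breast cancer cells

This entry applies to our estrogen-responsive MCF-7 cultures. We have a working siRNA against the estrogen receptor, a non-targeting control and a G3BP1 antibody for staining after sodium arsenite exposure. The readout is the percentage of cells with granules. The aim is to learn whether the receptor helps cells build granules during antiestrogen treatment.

1. Give control and knockdown cells antiestrogen or vehicle for 24 hours. Pathway inhibition can lower the assembly threshold, as it does in androgen receptor-positive prostate cells, where enzalutamide lets an otherwise ineffective 20 µM arsenite induce granules.
2. Expose control-siRNA cells, with and without drug, to 0, 10, 20, 50 and 100 µM arsenite for 60 minutes. Keep the lowest dose that gives clear granules with drug while each treatment alone stays at background. This choice matters most, because above about 100 µM a receptor's contribution can vanish.
3. At that dose, compare drug-treated knockdown and control wells fixed at 30, 60 and 75 minutes. Expect any deficit at the first two times, because knockdown cells catch up.
4. Reserve 500 µM arsenite for showing that both groups can form granules, since it risks a false negative in the main comparison.
5. Confirm unchanged granule protein levels and repeat with an independent siRNA to guard against indirect effects.
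6. Report a closing gap as delayed assembly. These numbers come from one prostate line and one siRNA, so adjust the times to your controls.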